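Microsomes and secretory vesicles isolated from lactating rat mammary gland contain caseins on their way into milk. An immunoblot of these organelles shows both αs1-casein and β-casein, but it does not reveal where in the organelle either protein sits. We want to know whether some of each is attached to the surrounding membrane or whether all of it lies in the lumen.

Extract with saponin in a neutral buffer that dissociates casein micelles, then float the membranes. This follows from what a band contains:

Floating signal = membrane-bound protein + unextracted contents.

The last term vanishes only if the organelles open and their aggregated contents disperse. Carbonate at pH 11.2 leaves luminal protein behind, even with saponin, DTT and 1 M KCl. Some of it floats, inflating the signal.

Opening calls for 0.1% saponin. Dispersal calls for 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. Combine them, and incubate 100 µg of protein in 250 µl for 30 minutes at 4°C with protease inhibitors. Pellet at 110,000 g for one hour, wash, and float from 60% sucrose through 40% and 10% layers at 35,000 g for 15 hours.

Soluble protein disulfide isomerase reports on the unwanted term, so essentially all of it should be released while calnexin floats. Expect β-casein to clear and some αs1-casein to remain. The advantage over carbonate rests on qualitative rat blots, so check these markers in your own material.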